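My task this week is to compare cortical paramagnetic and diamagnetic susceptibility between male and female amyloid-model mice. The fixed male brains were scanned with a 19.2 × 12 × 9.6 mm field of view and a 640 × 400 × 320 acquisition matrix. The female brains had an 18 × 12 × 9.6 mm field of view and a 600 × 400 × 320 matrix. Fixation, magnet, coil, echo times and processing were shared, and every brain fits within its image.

Dividing field of view by matrix gives 30 µm on every axis for both sexes. The smaller matrix would have mattered had it meant larger voxels, since DECOMPOSE-QSM then reads fixed amyloid cortex as more paramagnetic and less diamagnetic, and the females could have seemed to hold more iron. In this case it only covers less space around the specimen. I can use the existing maps, mask vessels and artifacts, take each animal's cortical means, and compare the sexes in the normal way.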